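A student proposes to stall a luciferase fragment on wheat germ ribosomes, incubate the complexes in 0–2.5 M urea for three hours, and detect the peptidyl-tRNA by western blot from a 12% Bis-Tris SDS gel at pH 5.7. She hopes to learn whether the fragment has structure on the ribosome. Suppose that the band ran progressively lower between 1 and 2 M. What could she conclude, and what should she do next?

Model answer: The proposed inference assigns a change in the migration of a whole conjugate to just one of its components. When a linked molecule responds to pretreatment, the response may depend on either partner, and a denaturing gel does not necessarily remove it.

The partners here are the luciferase fragment and its tRNA. By considering only the protein, the student could report an unfolding transition near 1.5 M, or proteolysis, when neither had occurred. The observation alone shows only that incubation changed the mobility of the detected species.

Peptidyl-tRNA is known to be capable of running faster on these gels after intermediate urea concentrations, and removing the tRNA abolishes the difference. The mechanism is unknown, and the evidence comes from one protein system, so the same behaviour in her wheat germ complexes is a suspicion to be tested.

She should divide each sample after incubation, treat one part with RNase A, and run both parts together. If the undigested bands dip while remaining above a level row of digested chains, the shift depends on tRNA and cannot be taken as unfolding or cleavage. If the digests remain uneven, she should investigate incomplete digestion, proteolysis and gel distortion. To study structure, she should measure the labelled fraction of a single normally buried cysteine outside the tunnel, locating the bands afresh in each lane.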